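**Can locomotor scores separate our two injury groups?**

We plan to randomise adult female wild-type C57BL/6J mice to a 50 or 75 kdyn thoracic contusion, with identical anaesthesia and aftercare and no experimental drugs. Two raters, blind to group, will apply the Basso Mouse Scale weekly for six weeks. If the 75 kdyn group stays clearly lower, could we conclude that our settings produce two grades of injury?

**Best answer**

Most people would ask about rater bias, but your blinding covers that.

You are also judging damage through a performance, which can mislead when the groups differ separately in something needed to perform. Gut organoids from colonised animals, for instance, can glow as if they exported less dye, possibly because they activate more of it. In spinal work, α-synuclein knockouts can walk worse despite sparing more axons, probably through weak dopamine drive, and so need scoring before and after a D1/D5 agonist.

That requires some difference besides the injury. Your mice share a normal genotype and differ only in impact, so any loss of drive is part of the damage being graded. This is a standard use of the scale. Compare the recovery curves as usual, and report a sustained gap as two grades of injury.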